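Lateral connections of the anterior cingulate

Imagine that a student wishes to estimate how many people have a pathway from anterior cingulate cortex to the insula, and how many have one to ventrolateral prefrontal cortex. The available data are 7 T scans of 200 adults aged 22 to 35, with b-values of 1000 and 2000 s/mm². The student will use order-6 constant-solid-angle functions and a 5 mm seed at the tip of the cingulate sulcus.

Reweight the deep frontal crossing whenever ordinary tracking fails to show both pathways reliably. After aligning subjects, compute the standard deviation across them for each voxel v and direction d. Within the crossing, set F′(v,d) = F(v,d)/SD(v,d), where F is the orientation amplitude, and repeat the tracking unchanged.

Left alone, the dominant anterior–posterior orientations hold streamlines back from lateral targets, hiding the insular pathway in about seven people out of ten. Division usually reveals it, without proving that the streamlines follow axons. The student should present both sets of percentages as detection rates and base the anatomical claim on macaque tracing.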